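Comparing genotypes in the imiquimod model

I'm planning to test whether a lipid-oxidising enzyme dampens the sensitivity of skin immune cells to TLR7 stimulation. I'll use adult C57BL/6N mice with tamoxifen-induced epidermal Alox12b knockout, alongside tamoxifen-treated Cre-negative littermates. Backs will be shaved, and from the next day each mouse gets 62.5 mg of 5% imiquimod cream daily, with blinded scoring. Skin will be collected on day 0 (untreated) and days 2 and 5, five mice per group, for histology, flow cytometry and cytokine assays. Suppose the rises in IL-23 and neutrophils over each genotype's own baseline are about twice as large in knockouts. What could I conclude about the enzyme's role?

Suppose I concluded that Alox12b restrains TLR7 sensitivity and later proved wrong, although the littermates, tamoxifen matching and baselines all looked fine. Working backwards, the step none of them checks is how much imiquimod reaches living tissue. I would have matched only the amount put on the surface.

That matters particularly for this enzyme. Alox12b encodes 12R-lipoxygenase, which processes the ceramides needed to build the corneocyte lipid envelope. Losing it impairs the permeability barrier, and an effective adult epidermal knockout should produce leaky, ichthyosis-like skin. Imiquimod normally crosses the stratum corneum poorly, so a defect could plausibly raise delivery twofold or more, enough to explain the whole result. Thickened scale might offset some of that, but I couldn't assume so. Dividing by each genotype's baseline doesn't help, because untreated skin contains no drug and the penetration difference only acts once dosing begins.

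I also wonder about the rest of the treatment. The usual cream base contains isostearic acid, which can cause inflammation independently of TLR7, and fragile skin may react more to both that and shaving. Barrier damage can also prime IL-23 responses. Day 0 samples would show existing inflammation, but not an exaggerated reaction to the vehicle.

So I could conclude that epidermal Alox12b loss increases inflammation from topical imiquimod cream, but not that the enzyme dampens immune cell sensitivity. I'd consider the barrier defect the likelier explanation. To separate them, I'd measure transepidermal water loss, quantify imiquimod in viable skin after removing surface residue, and add vehicle-only groups. Most decisively, I'd bypass the barrier with an intradermal TLR7 agonist dose series and stimulate isolated skin immune cells at defined concentrations. If the difference vanishes at matched exposure, it reflects delivery or irritation. If it persists, altered responsiveness is supported, though it could still be secondary to barrier damage.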